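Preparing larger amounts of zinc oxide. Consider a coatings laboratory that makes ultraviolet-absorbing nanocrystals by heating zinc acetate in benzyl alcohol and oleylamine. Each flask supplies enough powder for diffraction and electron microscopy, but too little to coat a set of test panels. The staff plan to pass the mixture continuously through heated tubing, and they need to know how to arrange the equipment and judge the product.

A tube carrying only the reaction mixture tends to become obstructed as oxide forms. One remedy is to divide the mixture into droplets with water and deliberately run above water's boiling point. The high-boiling droplets remain liquid and continue to react, while the vapour appears to sweep them through. Pressurizing the line, the customary response to boiling, may therefore be counterproductive.

To begin, join 0.05 M precursor at 2 mL/min with water at 1.5 mL/min in a cold tee. Provide 3 m of 1 mm bore fluoropolymer tubing for each batch temperature stage and another 3 m for cooling. The outlet stays open, fixed in a vented vessel behind a fume hood shield. Because vapour speeds the flow, transit must be measured with a tracer, and coil length is then tuned to yield.

For ceria, this arrangement offers around twenty times the output of a small batch, with uniform but larger crystals. Its extension to zinc oxide is unproven, and water may alter growth. Check successive fractions for constant output, and compare their size and shape with flask material before coating panels.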